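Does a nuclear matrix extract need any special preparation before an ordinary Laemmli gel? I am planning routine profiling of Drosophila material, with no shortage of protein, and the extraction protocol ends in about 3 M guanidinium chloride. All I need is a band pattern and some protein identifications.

It needs a pause during the run, but no desalting. People usually remove guanidinium because it precipitates dodecyl sulfate, yet with plentiful fly matrix enough protein gets in for both your purposes.

Make all samples about 3 M, add Laemmli buffer and boil. Begin at 80 V. After the wells develop an aggregate and the dye crosses into the stacking gel, shut off the power, squirt the wells clean and change the gel compartment's buffer. Then run as usual.

The size of any protein loss is unsettled, so check recovery for other materials or quantitative work. For your profiling, leave the cleanup out.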